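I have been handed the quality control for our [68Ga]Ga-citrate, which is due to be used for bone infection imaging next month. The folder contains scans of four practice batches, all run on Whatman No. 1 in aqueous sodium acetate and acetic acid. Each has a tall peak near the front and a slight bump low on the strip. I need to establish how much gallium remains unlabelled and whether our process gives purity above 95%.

Most people would start by integrating those two peaks, and I am tempted too. But on paper in this buffer, free gallium can appear at both Rf 0.2 and 0.95, with the faster part, probably an acetate complex, buried in the product. I don't know what fraction moves. If it were half, a 90% pure batch would read 95%, and these scans would give me no warning.

I will therefore test fresh batches on iTLC-SG, expecting free gallium near 0.1 and citrate near 0.9. My buffer will be 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water.

Experience differs between labs, so I need my own controls first. I will run generator eluate and product separately, and accept the system only if the eluate gives one peak near the origin and nothing where product runs. An extra eluate strip on our old paper will tell me whether splitting happens here. If the iTLC-SG controls fail, I will try those strips with methanol/acetic acid (9:1).

Every strip gets a few microlitres and the same run of about 8–10 cm. I will divide the scan at the baseline between the control peaks, around 0.5, and correct for background and decay. My purity is then 100 × product counts / total strip counts.

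For colloid, I need another iTLC-SG strip, developed in acid-citrate-dextrose solution A. Both product and free gallium move to the front, so it tells me only the colloid percentage, 100 × origin counts / total strip counts. I won't deduct that from purity, because the acetate origin should already include it.

Finally, I will spike some product with eluate to check recovery near the limit. Excess citrate may bind the added gallium, so I should not blame the separation for a low recovery alone.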